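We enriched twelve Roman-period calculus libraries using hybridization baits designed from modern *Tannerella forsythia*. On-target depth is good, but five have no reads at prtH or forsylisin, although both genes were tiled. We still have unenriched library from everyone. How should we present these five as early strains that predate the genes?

Hold that claim until you know the species. Baits also capture close relatives, and ancient calculus often contains *Candidatus* Tannerella abscondita, which maps to *T. forsythia* but lacks both genes. Ancient *T. forsythia* already had them.

Shotgun sequence your unenriched libraries, then assemble de novo and bin each separately. Cluster bins at least 50% complete and under 10% contaminated with genomes from across *Tannerella* at 95% average nucleotide identity, confirming with marker trees. Then remap the captured reads competitively and analyze each species separately. Missing genes alone cannot settle identity.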